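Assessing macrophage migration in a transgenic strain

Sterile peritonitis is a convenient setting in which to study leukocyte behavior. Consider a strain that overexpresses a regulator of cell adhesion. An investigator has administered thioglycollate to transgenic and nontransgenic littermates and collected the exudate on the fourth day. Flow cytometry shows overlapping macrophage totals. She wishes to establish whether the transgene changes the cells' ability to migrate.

An established exudate resembles a basin with both tap and drain open. Restricting the two together may preserve the level, and a motility defect could plausibly do the same. The frequency of such masking is unknown, so each strain needs two further tests.

The first provokes departure. Mice of each genotype are randomly assigned on day 4 to receive intraperitoneal PBS or 1.25 µg of LPS in 250 µL, and live macrophages are counted four hours later. Retention, R, is the ratio of LPS to PBS geometric means and must be clearly below 1 in controls. The quantity Q = transgenic R / control R exceeds 1 when exit is impaired. Its confidence interval comes from the genotype-by-treatment interaction on log counts.

The second test is performed irrespective of any count. Macrophages never exposed to LPS cross 5 µm transwell pores for 18 hours, with and without 10 ng/mL MCP-1, and each condition is compared separately.

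An interval for Q excluding 1, supported by the transwell, indicates altered migration. A verdict of normal requires both assays to meet predefined equivalence margins.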